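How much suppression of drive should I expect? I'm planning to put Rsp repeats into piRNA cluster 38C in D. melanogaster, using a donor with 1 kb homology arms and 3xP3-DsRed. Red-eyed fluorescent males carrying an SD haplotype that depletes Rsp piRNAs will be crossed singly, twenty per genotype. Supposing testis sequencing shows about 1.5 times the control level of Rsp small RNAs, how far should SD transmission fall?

Best answer: Look at what else your males will inherit with those repeats. You are placing a powerful promoter within heterochromatin whose transcripts need specialised handling. It may divert their production or routing, so that the RNAs turn up in a library without doing their job.

Your promoter is 3xP3, and any error would be towards too little suppression. Transmission might not fall at all, tempting you to say that Rsp piRNAs are irrelevant. A marker in the cluster can conceal a real effect even when sequencing confirms overexpression in the males being tested. It needn't always happen, since the evidence covers just one insertion and nobody has established the mechanism. But your fold change can't predict your result.

Add loxP sites on both sides of DsRed now. Once the insertion is validated, cross to Cre, recover nonfluorescent chromosomes, remove Cre, and confirm marker loss and repeat retention by PCR. Assay parental, marked and excised chromosomes in a matched background, correcting for viability and sequencing each. A rise as modest as yours can weaken drive once the marker is gone, so the excised allele is the real test.

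Then seek agreement by boosting RNAs from native Rsp. Kipferl knockout may do that, but its effect on testis small RNAs is unsettled. Show the increase by replicated sequencing of testes from your drive genotype before citing it as support.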